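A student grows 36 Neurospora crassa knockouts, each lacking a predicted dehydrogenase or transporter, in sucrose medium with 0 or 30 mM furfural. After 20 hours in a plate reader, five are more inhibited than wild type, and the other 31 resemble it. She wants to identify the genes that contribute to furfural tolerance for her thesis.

**1. What must she do before eliminating any knockout?**

She must test all 36 on agar, because strains with normal liquid curves can still extend poorly there under furfural. She should calibrate both formats with wild type and include a strong dose, such as 60 mM, alongside a moderate one.

**2. How should she measure sensitivity?**

She should spot equal inocula in three independent replicates, including wild type and untreated controls, and follow radii for several days. After recording the delay, she fits extension rates. Dividing each mutant's treated/untreated rate ratio by wild type's gives S, and values below one suggest sensitivity. Liquid lag, endpoint inhibition and germination at four and six hours get their own scores.

**3. Which of the 31 can she then set aside?**

She can exclude only those with no reproducible sensitivity beyond wild-type variation in either format. Hits need complementation wherever their defect appeared. Evidence on how often wells miss mutants is thin, so her paired assays must settle that for this set.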